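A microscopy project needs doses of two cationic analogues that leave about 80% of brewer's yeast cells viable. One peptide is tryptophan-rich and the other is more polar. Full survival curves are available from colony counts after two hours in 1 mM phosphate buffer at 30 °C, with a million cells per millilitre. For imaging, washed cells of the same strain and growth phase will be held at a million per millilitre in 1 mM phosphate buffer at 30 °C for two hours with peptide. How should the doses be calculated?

Survival depends on how much peptide reaches and damages each cell. Salt screens the attraction between peptide and cell surface, cell density affects the supply per cell, and exposure time limits the damage. For a chosen endpoint, we can write the required dose as D = C × S × E. Here C is the concentration giving that endpoint in the original assay, S accounts for a change of solution, and E accounts for changes in density and time. This is bookkeeping rather than a fitted law.

When buffer results are carried into growth medium, S can differ widely between close analogues. For a salt-tolerant peptide in a dilute, day-long culture, the other changes can cancel it, while a sensitive peptide may need tens of times more. Each then needs its own curve in the medium.

In this project, imaging uses the same buffer, density and exposure as the survival assay. S and E are both 1 for both peptides, so D = C and the existing curves apply directly.

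1. Express each colony count as a percentage of the untreated control.
2. For each peptide, find neighbouring concentrations c1 and c2 whose survival values, s1 and s2, lie above and below 80%.
3. Calculate the fraction of that interval needed, f = (s1 − 80)/(s1 − s2).
4. Interpolate on the logarithmic concentration scale, giving D = c1 × (c2/c1)^f. If 80% lies halfway between the survival values at two doses a factor of two apart, D is about 1.4 times the lower dose.
5. Treat the imaging samples at that dose, include an untreated control, and plate an aliquot to confirm survival. Add an intermediate dose if the curve is steep.

The difference in tryptophan content calls for no further adjustment, since its effect under these conditions is already in the curves. Neither a salt correction nor a pilot in growth medium is needed.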